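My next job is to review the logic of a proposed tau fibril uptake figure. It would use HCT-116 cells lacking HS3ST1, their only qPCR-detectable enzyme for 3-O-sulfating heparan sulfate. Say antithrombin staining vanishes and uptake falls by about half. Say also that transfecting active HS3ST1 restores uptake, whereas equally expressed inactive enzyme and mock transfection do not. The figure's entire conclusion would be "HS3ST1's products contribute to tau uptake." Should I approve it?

I would object if the figure called the remaining uptake independent of 3-O-sulfation, because this HCT-116 knockout keeps most of its measured 3-O-sulfated heparan sulfate despite losing antithrombin staining. But the sentence concerns only what HS3ST1 makes, and the rescue tests that directly. Uptake returning with active enzyme, and with neither control, ties the effect to catalysis, whatever other sulfated structures are present. Nothing in that argument needs the modification to be absent. If the results come out that way, I'll approve the conclusion as written.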